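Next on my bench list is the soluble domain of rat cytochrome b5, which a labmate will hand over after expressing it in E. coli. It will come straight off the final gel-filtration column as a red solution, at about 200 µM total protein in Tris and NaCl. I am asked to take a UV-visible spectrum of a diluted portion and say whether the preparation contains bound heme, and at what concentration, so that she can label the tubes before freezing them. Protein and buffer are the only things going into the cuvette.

The main thing is to blank against the column buffer and dilute accurately, since any dilution error goes straight onto her labels. I will dilute fortyfold, scan from 300 to 600 nm, and look for the sharp heme band of oxidized cytochrome b5 near 413 nm.

Do I need to wait before reading? Timing matters when hemin is added to an empty protein to see whether a complex forms. Shewanella oneidensis HtpA shows its binding peak only after more than four hours without reductant, and 5 mM dithiothreitol brings the peak forward and enlarges it. If I were testing a suspected carrier that way and saw nothing, I would follow it for six hours with and without dithiothreitol, beside controls of equal age.

Here, though, I am adding no hemin. The red protein acquired its heme before purification, so there is no binding reaction to wait for. I will scan straight away, divide the peak absorbance in a 1 cm cell by 117 mM⁻¹ cm⁻¹, multiply by forty, and give her that concentration in millimolar.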